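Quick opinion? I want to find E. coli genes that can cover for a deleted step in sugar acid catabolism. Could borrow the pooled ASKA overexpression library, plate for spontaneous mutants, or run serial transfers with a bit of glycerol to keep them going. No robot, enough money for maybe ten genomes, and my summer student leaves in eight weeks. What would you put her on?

I'd put her on the pooled ASKA library. It asks your question directly, and each hit costs one Sanger read. The catch is that the pool probably contains the gene you deleted, which could dominate the winners. That makes a good positive control, but screen it out by colony PCR before sequencing.

Electroporate the plasmid pool into the deletion strain, aiming for at least 100,000 transformants. Wash twice and plate on M9 with 0.2% sugar acid and chloramphenicol at 0, 0.05 and 0.1 mM IPTG, since strong induction is often toxic. Run a parallel set with 1% neutralised sugar acid if the wild type tolerates it, because a substitute enzyme may need much more substrate than the native one. Include an empty-vector control, bag the plates and watch them for three weeks, because the late colonies may be the interesting ones. Allow a week for setup, three for selection and two for identification and retransformation into a fresh background, leaving two spare.

In week one, have her also spread about a billion washed cells of the deletion strain on each of several sugar acid plates at both concentrations. It takes an afternoon and can find activating mutations or lost repressors that ASKA misses. Spend the genomes on the parent and mutants from independent cultures.

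Serial transfer with glycerol is better when rescue needs several mutations, but could easily outlast her stay, so keep it as your fallback.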